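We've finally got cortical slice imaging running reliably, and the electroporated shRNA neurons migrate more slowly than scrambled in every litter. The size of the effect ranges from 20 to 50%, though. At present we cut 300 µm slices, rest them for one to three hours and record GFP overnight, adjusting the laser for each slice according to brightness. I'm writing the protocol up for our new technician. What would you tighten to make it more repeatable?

I'd fix the laser settings first, because dim slices currently get more light, and phototoxicity slows migration. Choose the lowest power that lets you track, and exclude slices too dim at that setting.

Then specify the following:

- Use one recovery time, say two hours.
- Keep embryonic age, DNA concentration and time since electroporation constant, since they affect migration stage and knockdown.
- Image the same cortical region, at least 30 µm below the cut surface, checking for 37°C at the slice.
- Record both conditions together, every 15 minutes, and track blind over a fixed time window and cortical zone.

Even at matched settings, knockdown neurons might tolerate imaging less well, inflating the effect. Unless you've seen a similar delay in fixed brains, check once that the gap in final position between shRNA and scrambled is comparable in imaged and unimaged slices.

Some spread will remain between litters, so compare each with its own scrambled controls. Pictures of acceptable and rejected slices will help your technician enormously.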